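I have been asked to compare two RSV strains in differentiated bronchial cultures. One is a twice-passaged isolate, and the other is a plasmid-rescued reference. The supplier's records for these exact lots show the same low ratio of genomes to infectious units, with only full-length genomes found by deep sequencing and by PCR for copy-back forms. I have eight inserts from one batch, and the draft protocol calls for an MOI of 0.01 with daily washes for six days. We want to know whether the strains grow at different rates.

My first question is whether equal infectious doses will give these viruses an equal start. They may not when one stock has picked up defective interfering particles during passage. Those particles escape titration, compete with intact virus and can trigger interferon. An isolate can then seem weak at 0.01 although it would keep pace at 0.001. With uncharacterized stocks of different histories, I would run 0.001, 0.01 and 0.1 and distrust any deficit confined to the upper doses.

That problem needs an unequal load of defective particles, though, and these lots have been examined directly. Neither shows shortened genomes, and neither has excess genomes for its infectivity. The records cover the very material I will thaw, with no further passage. These are the checks I would have ordered if a dose series had looked suspicious. I have no reason to ask for more inserts, and the single dose can stand.

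My plan is as follows.

1. I will count the cells on one insert, keep one as a mock, and assign three to each strain at random.
2. I will multiply the count by 0.01 to get the inoculum. If there are 450,000 cells, each insert gets 4,500 infectious units.
3. I will infect all six in one session, using the same volume, adsorption time and rinses, and keep the final rinse as a baseline.
4. I will collect washes at the same hour daily, handle them identically, and titrate both strains side by side. I will also confirm that every inoculated insert became infected.
5. I will model log titer by strain, day and their interaction, with a random effect for insert, paying most attention to the rise before the plateau.

If one strain climbs more slowly, I will report a growth difference in this culture batch, with its confidence interval. The protocol can go ahead as drafted.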